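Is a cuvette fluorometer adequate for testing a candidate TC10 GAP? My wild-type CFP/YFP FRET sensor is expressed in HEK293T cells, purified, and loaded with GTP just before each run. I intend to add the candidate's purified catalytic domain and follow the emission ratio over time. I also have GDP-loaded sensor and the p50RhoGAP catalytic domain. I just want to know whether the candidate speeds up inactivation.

Yes, use the cuvette. The time to worry is when you read this sensor inside harvested cells. Trypsinization alone can take overexpressed TC10 sensor from nearly fully active to baseline in HEK293T cells, concealing any GAP effect. That is why cell-based GAP tests belong in attached monolayers, while detached cells suit GEF screens.

You load purified sensor with GTP, so the loading reaction sets its starting state. How the producer cells were collected has no bearing on it.

Run the ordinary assay. Excite near 433 nm, subtract the buffer blank, and follow emission at 527 nm divided by emission at 475 nm. Confirm that freshly loaded sensor reads well above your GDP-loaded reference. Then record matched time courses after adding buffer, p50RhoGAP or your candidate, holding temperature and sensor concentration constant.

The buffer run measures intrinsic hydrolysis and drift, and p50RhoGAP shows that the sensor responds. If your candidate reproducibly accelerates the decline relative to buffer, and does so more at higher concentrations, you have evidence of GAP activity.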